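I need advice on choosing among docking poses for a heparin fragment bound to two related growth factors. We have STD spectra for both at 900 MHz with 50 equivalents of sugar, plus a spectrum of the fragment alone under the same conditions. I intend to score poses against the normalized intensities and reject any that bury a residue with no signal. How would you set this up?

Hold off on that rejection rule, because it could eliminate the correct pose. A buried residue can lose all STD through exchange broadening, especially at high field.

Start by placing your fragment-only spectrum over each protein's off-resonance trace, with no relaxation filter. Look for individual signals that protein severely widens or erases. If you find them, stop using percentages for that growth factor. Favor poses, possibly several, that together explain both the broadened and the STD-positive residues, without converting broadening into distances. Reserve numerical scoring for datasets free of selective broadening.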